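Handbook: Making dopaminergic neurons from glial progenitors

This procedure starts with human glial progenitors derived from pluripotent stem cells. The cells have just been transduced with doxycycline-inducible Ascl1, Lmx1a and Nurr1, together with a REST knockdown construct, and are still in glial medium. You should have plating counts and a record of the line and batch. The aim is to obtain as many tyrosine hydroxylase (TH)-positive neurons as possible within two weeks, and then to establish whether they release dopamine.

1. Prepare Neurobasal with B27 as the conversion medium, and leave out CHIR99021, SB431542, LDN193189, Noggin and valproate. The familiar recipe, NDiff227 with those five additives, gives roughly a tenth of the TH efficiency in these cells. Change the base as well as the additives, because NDiff227 itself serves them poorly.

2. Supplement it with 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP to support the new neurons. These doses are customary and have not been optimized here.

3. The day after transduction, add 2 µg/mL doxycycline to the glial medium. Include it in every later feed to keep the factors expressed.

4. Switch to conversion medium on day 3. Do not add an early pulse of CHIR99021, since even temporary exposure lowers TH efficiency.

5. On day 14, count TH-positive cells per well and as a fraction of TAU-positive neurons. TAU alone can look much the same in good and poor media.

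6. Stain for Ki67 and GFAP, because unconverted glia keep dividing in this medium. Stronger bulk glial gene expression therefore need not mean worse neurons.

7. Confirm identity with DDC, and test potassium-evoked dopamine release around day 21. Do not assume maturity, as pacemaker firing may still be absent at five weeks.

8. For each new line, cross base media with the full cocktail, the cocktail without CHIR99021, and no cocktail, using independent batches. The evidence is limited, and the order of the best media is uncertain.

9. Choose again if the starting cell changes. Adult fibroblasts benefit from CHIR99021 and yield far fewer neurons without the cocktail. Give them additional Lmx1b, Foxa2 and Otx2, and use 1:1 DMEM/F12:Neurobasal with N2 and all the cocktail components except valproate.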